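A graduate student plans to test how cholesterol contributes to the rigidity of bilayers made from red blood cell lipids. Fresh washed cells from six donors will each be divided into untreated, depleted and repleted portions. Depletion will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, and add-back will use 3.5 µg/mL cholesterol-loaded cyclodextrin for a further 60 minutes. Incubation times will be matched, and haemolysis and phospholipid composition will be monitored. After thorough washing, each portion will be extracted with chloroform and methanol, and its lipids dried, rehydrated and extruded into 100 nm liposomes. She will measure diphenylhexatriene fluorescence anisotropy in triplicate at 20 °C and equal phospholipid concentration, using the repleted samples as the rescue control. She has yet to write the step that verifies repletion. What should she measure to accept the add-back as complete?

Diphenylhexatriene anisotropy reports how far the probe rotates between absorbing and emitting light. Cholesterol restricts that rotation by ordering the surrounding chains, so it is tempting to call repletion complete when anisotropy returns to normal. But that would use the result to validate its own control. Anisotropy also tends to level off at high cholesterol, so a partly restored sample could look fully rescued. She needs a chemical measurement.

Could she rely on the amount added? A millilitre of packed red cells contains roughly a milligram of cholesterol, so even a 1% suspension holds about 10 µg/mL. Whether 3.5 µg/mL can replace the loss depends on cell density, the extent of depletion, and whether that figure means cholesterol or the whole complex. Incomplete repletion is a real possibility.

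Next, consider which material to assay. Cholesterol measured in a cell pellet includes any that is merely stuck to the cells, which would matter if she were studying intact membranes. Here, however, extraction erases the original arrangement, and cholesterol that reaches the new bilayer counts equally wherever it came from. Leftover cyclodextrin could bind the probe or the sterol, but thorough washing and solvent partitioning should remove nearly all of it. The more relevant risk comes later, because cholesterol can separate during drying and be left on the glass or the extrusion filter. The finished liposomes are therefore the right sample.

Finally, cholesterol concentration alone falls whenever material is lost, whether through haemolysis or handling. Dividing by phospholipid corrects for recovery, while her composition monitoring covers changes in the phospholipids themselves.

She should therefore measure the molar ratio of cholesterol to phospholipid in the extruded liposomes, using a cholesterol oxidase assay with detergent and a lipid phosphorus assay. The liposomes should be in phosphate-free buffer, since buffer phosphate would be counted as lipid. She can accept the add-back when the depleted ratio is clearly lower and the repleted ratio matches the same donor's untreated value within a margin set beforehand, such as 5 to 10%, depending on assay precision. She can then be confident that cholesterol was restored, whatever the anisotropy shows.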